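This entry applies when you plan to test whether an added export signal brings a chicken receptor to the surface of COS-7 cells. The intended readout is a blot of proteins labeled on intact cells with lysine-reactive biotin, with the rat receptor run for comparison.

1. Check predicted extracellular lysines and label a known surface form of the chicken receptor, if available. Orthologs can mislead: in PIEZO1-knockout HEK293T cells, surface-localized Fyn-tagged mouse TMC1 labels weakly, unlike its human counterpart. Your receptor may or may not behave similarly.
2. Label and image beside a retained control, because confocal Manders overlap with a membrane marker doesn't depend on lysines.
3. Keep biotinylation if it clearly separates them, and suspect delivery if neither test does. If only imaging does, keep the construct and confirm enrichment in isolated plasma membranes.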